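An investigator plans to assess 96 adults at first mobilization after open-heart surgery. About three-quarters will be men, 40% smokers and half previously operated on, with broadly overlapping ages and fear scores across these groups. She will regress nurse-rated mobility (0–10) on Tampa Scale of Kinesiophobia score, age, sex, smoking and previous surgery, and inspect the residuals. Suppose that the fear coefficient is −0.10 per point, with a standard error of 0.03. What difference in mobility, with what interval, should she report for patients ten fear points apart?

She should report that patients scoring ten points higher for fear have mean mobility 1.0 point lower on the 0–10 scale, with a 95% confidence interval of about 0.4 to 1.6 points lower, adjusted for age, sex, smoking and previous surgery.

The difference is 10 × −0.10 = −1.0, and its standard error is 10 × 0.03 = 0.30. With 96 patients and five predictors plus an intercept, there are 90 residual degrees of freedom, giving a critical t of about 1.99. The interval is therefore −1.0 ± 0.60.

Correlation among predictors would obscure the contribution of fear if the other variables largely predicted the fear score. The broad overlap in ages and fear scores across groups makes that unlikely, and any loss of precision from such correlation is already included in the standard error of 0.03. With satisfactory residuals, the interval stands as calculated and supports an association between greater fear of movement and poorer mobility at first mobilization.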